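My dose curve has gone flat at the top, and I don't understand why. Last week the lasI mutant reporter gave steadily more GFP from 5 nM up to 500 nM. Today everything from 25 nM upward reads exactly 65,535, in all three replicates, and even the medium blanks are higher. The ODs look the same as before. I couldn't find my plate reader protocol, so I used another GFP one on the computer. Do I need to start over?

You probably don't need to start over. The detector is saturated: 65,535 is the largest value a 16-bit reader can report. The other protocol almost certainly uses a higher gain, which also explains your higher blanks.

If you still have today's plate, reread it now, lowering the gain until a 500 nM well gives about 40,000 to 50,000. Last week's data file probably lists the original gain, wavelengths and top or bottom reading mode, so copy those if you want to compare runs, and save the protocol under your name.

The saturated values can't be recovered, so repeat the assay if the plate is gone or has sat for hours. Meanwhile, only the readings below the ceiling are usable.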